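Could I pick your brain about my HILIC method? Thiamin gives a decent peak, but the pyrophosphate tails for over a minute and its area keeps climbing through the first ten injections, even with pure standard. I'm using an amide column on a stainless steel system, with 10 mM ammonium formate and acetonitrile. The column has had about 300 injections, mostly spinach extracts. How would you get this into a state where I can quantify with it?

The pyrophosphate is most likely sticking to steel, with successive injections gradually filling the binding sites.

1. Wash the column with 50:50 acetonitrile and water to remove spinach residue.
2. With the column and detector disconnected, flush with water, 0.5% phosphoric acid overnight if your system allows, then water until neutral.
3. Use 10 to 20 mM ammonium formate with 5 µM medronic acid, near pH 9 if the column permits. Thiamin degrades in alkali, so keep samples mildly acidic and cold.
4. Inject a concentrated standard until areas agree within 5%, then check a blank and calibrate, ideally with a labelled internal standard.

If tailing persists, switch to PEEK tubing and a new column with inert hardware. Failing that, use thiochrome derivatisation with reversed-phase separation and fluorescence detection.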